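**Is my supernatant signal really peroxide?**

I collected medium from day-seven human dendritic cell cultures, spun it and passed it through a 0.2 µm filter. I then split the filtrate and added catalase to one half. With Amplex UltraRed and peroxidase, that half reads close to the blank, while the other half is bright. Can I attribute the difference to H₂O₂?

Most people would subtract the catalase reading from the untreated reading, and that is correct here. Interpretation gets harder when living cells spend days with catalase, because they may increase oxidant production and show more signal inside while peroxide falls outside. You added the enzyme after filtration, so no cells were present to adapt. Take the difference for each pair and convert it using H₂O₂ standards prepared in matching medium, staying within the linear range. Report that value as the peroxide concentration in your filtrate at the time of assay.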